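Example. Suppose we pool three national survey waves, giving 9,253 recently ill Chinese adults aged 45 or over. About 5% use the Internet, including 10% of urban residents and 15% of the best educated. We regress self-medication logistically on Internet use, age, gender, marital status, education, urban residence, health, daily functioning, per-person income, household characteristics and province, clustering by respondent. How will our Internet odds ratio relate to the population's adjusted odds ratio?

Logistic regression estimates the Internet coefficient from the variation in Internet use that remains after the other predictors are accounted for. In effect, it compares users with otherwise similar non-users. Correlation among predictors reduces that remaining variation and widens the interval, but does not itself bias the estimate.

Since users tend to be urban and educated, we might ask whether enough variation remains. Trouble would require the covariates to predict Internet use almost completely. Here, 90% of urban residents and 85% of the best educated are offline, so users have plenty of comparable non-users. These figures suggest correlations of roughly 0.2. Even if all the covariates together explained a generous 20% of the variation in use, the variance inflation factor would be about 1.25, enlarging the standard error by only 12%. Overlap among education, income and residence mainly affects the precision of their own coefficients.

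Precision depends chiefly on the number of users, about 460. If self-medication is reasonably common, the standard error of the log odds ratio will be roughly 0.10 to 0.12, allowing for adjustment and modest clustering.

Our estimate should therefore be stable and close to the population's adjusted odds ratio, differing by ordinary sampling error. The 95% interval will run from roughly 0.8 to 1.25 times the estimate, so an odds ratio of 1.4, for instance, would have an interval of about 1.1 to 1.75.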